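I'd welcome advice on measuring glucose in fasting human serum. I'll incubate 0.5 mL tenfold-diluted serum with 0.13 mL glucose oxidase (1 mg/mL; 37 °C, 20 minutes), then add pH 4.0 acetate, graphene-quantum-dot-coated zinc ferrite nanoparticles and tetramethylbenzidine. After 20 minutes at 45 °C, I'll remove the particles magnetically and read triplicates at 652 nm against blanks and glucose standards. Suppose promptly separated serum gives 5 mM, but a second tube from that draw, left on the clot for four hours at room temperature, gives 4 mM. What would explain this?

The two tubes came from one draw and went through the same assay, so the explanation should lie in those four hours on the clot. Red and white cells remain alive after clotting and keep consuming glucose. At room temperature, this typically lowers the concentration by roughly 5–7% per hour. Your loss of 1 mM is 20% over four hours, which fits well.

Could other sugars be contributing colour and confusing the comparison? Glucose oxidase strongly prefers glucose, and fructose, galactose and mannose are present in fasting serum at only tens of micromolar or less. The nanoparticles need peroxide to develop the colour, and those sugars supply practically none. Both tubes also started with the same amounts, so they cannot account for a difference of 1 mM.

For future samples, let the blood clot for about 30 minutes, then centrifuge it and take the serum off the cells straight away. If a delay is unavoidable, collect plasma in citrate-buffered fluoride tubes and match the additives in your standards, since they can affect an iron-based catalyst. Fluoride alone takes an hour or more to stop the loss.

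The lower reading reflects real glucose consumption by glycolysis in the blood cells, and the promptly separated 5 mM is the value to report.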